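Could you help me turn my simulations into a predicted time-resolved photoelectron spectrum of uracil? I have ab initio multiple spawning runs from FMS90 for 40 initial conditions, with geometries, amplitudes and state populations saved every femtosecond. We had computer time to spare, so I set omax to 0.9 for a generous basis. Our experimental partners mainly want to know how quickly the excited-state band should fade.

Redo the dynamics with omax at 0.5 before computing any spectrum, because your band may fade too slowly. FMS90 uses this number twice. A child's absolute overlap with its parent must exceed it at the spawning point, and its overlaps with existing functions must fall below it after back-propagation. At 0.9, the first requirement can discard useful children and delay decay, despite your intention to enlarge the basis. Reuse your initial conditions, confirm that populations hold steady at 0.4 and 0.6, and then calculate photoelectron intensities from the new trajectories.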